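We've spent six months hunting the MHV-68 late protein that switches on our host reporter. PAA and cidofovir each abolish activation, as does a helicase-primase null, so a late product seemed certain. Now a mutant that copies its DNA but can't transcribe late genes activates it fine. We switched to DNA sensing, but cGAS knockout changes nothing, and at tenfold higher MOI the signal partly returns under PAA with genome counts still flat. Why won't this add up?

It adds up if the reporter responds to the dose of something that replication normally amplifies. Your drugs and helicase-primase null block both genome amplification and late expression, and fewer templates also mean less viral RNA overall, so their agreement can't establish a need for replication. The new mutant shows that late expression is dispensable. The high-MOI result suggests that DNA synthesis itself is dispensable too, since flat genome counts can still mean ten times more templates. My best bet is the amount of viral expression, either of one immediate-early or early product or possibly of viral RNA as a whole.

The next possibility is the viral DNA itself. Losing cGAS excludes only one sensor, and genomes could also act through another or soak up a repressor. Less likely, the large inoculum activates the reporter separately through tegument proteins or contaminants.

To separate these, run an MOI series at one, three, ten and thirty times your usual dose under PAA, comparing live virus with the same stock after UV treatment. Include a mock preparation, and measure nuclear genomes and transcripts such as ORF50, ORF57 and ORF6 alongside the reporter. Use the lowest UV dose that abolishes viral transcription, since heavy irradiation also damages virions. Repeat the series with the helicase-primase null to exclude leakage through PAA.

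If only live virus works, check whether activation tracks total viral RNA across these conditions, untreated wild type and your late gene mutant. Normalize viral reads to spike-ins added before ribosomal depletion, since host shutoff may differ. Then test individual products. Start with RTA, which activates many promoters, then the ORF36 kinase and ORF37 shutoff nuclease, expressing each over a dose range with inactive versions as controls. If none works, narrow the remaining early ORFs and viral noncoding RNAs to those higher in every activating condition, and test available deletion mutants. If none is needed and activation tracks total RNA, overall amount becomes the working hypothesis, though redundant products remain possible.

If UV-treated virus works equally well, repeat with gradient-purified virions. Activity that disappears was probably a contaminant, while activity that persists points to incoming DNA or tegument. A STING knockout is then worthwhile, as is comparing transfected ORF50-null BAC with unrelated DNA.

Before starting another screen, check that the endogenous host transcript follows the reporter, and run a minimal-promoter control. Herpesvirus transactivators can activate reporter constructs nonspecifically, and host shutoff can inflate ratios by lowering your normalizer, so look at the raw values too.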